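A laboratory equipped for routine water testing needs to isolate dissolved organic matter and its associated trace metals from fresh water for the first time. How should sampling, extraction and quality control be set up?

Use solid phase extraction on PPL cartridges, followed by carbon analysis and ICP-MS. Extract at pH 2. Acid releases some bound metal, but generally raises metal yield from fresh water because it protonates organic ligands that would otherwise pass through with their metals.

1. Soak plasticware in 10% HCl and rinse with ultrapure water. Use baked glass for carbon samples.
2. Collect 1 L, chill, filter at 0.45 µm within 24 hours and extract within 48. Record pH and reserve portions for dissolved organic carbon and metals, then acidify the rest with trace-metal-grade HCl.
3. Clean 1 g cartridges with methanol and dilute HCl, then condition with methanol and 0.01 M HCl.
4. Load at about 5 mL/min, keeping carbon below 20 mg. Rinse with 10 mL of 0.01 M HCl, saving both flow-through and rinse.
5. Dry with nitrogen and elute with 8 mL methanol into weighed vials.
6. Split the eluate and evaporate completely. Redissolve one portion in water for carbon, and digest the other in nitric acid for metals.
7. Include a field blank, cartridge blank, duplicate and certified water per batch. Aim for metal balances of 85 to 115%, and run an inorganic metal standard through a cartridge to check retention without organic matter.

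Report results as PPL-extractable at pH 2, because hydrophilic complexes escape. Expect to recover one to two thirds of the carbon and a smaller share of the metals. If intact complexes matter, also extract at natural pH, since acid may redistribute metals. Ultrafiltration is better for studying colloids or size fractions.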